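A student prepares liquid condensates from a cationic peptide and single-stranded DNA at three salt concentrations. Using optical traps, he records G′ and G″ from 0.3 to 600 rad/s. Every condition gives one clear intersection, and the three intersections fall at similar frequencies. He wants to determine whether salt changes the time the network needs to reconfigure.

**1. Do similar intersections establish similar reconfiguration times?**

They do not. When the fast mode's viscosity exceeds about a quarter of the slow mode's, the inverse crossover can track conformational motion, hiding network changes.

**2. What should he calculate?**

He should jointly fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], summing over two modes with shared, nonnegative viscosities ηᵢ and times τᵢ.

**3. Which result answers his question?**

He should compare the slower time across salt concentrations. It can exceed the crossover estimate severalfold or even more than tenfold.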